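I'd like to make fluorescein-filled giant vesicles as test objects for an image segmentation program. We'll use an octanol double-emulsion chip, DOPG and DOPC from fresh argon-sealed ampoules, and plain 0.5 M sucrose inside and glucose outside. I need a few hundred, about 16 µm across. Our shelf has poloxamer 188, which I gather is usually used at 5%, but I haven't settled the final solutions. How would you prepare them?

People tend to fret about oxidised lipid, which your fresh sealed ampoules make unlikely. Be more careful about borrowing one number from a recipe whose other ingredients you aren't using. A working concentration depends on its surroundings, and something that protects an intermediate may harm the finished product.

That 5% is customary alongside glycerol. In plain sugar solutions it can tear vesicles open as the octanol withdraws, possibly through uneven interfacial tension, leaving your program only oil drops to outline. Experience ranges from almost complete loss to no trouble, and the difference is unexplained.

So try a little at 5% first, adding a contrasting membrane label. Plenty of rings holding fluorescein means you can carry on. Few rings, loose oil and a glowing background mean rupture, in which case try 0.1% w/v outside and 0.02% inside. The accompanying settings, from a single setup, are 25 mg/mL of 2:1 DOPG:DOPC, droplets 1.2 times the channel height, and 30 seconds of travel at about 1 mm/s. If oil stays attached, raise the lipid or charge, then spin at 2,000 × g for one minute.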